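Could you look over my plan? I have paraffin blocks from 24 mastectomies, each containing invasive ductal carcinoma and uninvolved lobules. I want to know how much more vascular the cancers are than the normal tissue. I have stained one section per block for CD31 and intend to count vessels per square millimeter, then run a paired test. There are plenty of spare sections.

Restain before counting. Most normal lobular capillaries can show CD36 without detectable CD31 or von Willebrand factor, whereas carcinoma vessels are CD31-positive and largely lack CD36. CD31 alone could therefore shrink your baseline and exaggerate the increase.

Stain CD36 and CD31 together in separate channels. Outline lobules and tumor separately, and exclude adipocytes by shape. Validate CD36-only structures by single-file red cells, laminin sheaths, and continuity with CD31-positive vessels. Count each vessel carrying either marker once, then divide by area.

Results differ between laboratories, so check what fraction CD31 misses in each of your regions.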